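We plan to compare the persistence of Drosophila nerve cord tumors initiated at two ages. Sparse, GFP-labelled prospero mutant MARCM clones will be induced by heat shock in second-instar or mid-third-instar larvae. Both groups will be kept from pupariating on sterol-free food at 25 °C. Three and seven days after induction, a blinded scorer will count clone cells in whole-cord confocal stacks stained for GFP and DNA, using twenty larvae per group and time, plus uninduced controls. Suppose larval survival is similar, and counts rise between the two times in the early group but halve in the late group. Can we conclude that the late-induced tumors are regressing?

To get from halved counts to regression, we need comparable larvae at both times, consistent scoring, and a label that stays on in every surviving clone cell. Similar survival makes selective loss of heavily burdened larvae unlikely. Blinding and whole-cord stacks limit scoring and sampling bias, while uninduced controls reveal spontaneous clones. Nothing yet tests the label.

MARCM permanently removes GAL80, but GFP still depends on continuing GAL4 activity, and we have not specified the driver. Suppose it is strongest in neuroblasts. Early-induced tumors can retain a young, proliferative state and would stay bright. Late-induced cells, further along their temporal program, could become dormant or change identity and turn the driver down. Four days is enough for GFP to fade substantially, especially with prolonged dietary arrest depressing synthesis. We would then count half as many cells although all were still present, and some might remain able to grow.

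Can the rising early counts reassure us? They show that the food does not extinguish GFP everywhere, but cannot exclude fading tied to cell state, which is precisely what we expect to differ between groups. A nominally ubiquitous driver would lessen the concern without guaranteeing stable expression. Nor does the DNA stain rescue us, since it cannot assign an unlabelled nucleus to a clone in a crowded cord. Simply ceasing division would give a plateau, so halving implies that cells either disappeared or became invisible, and our readout treats those alike.

We cannot yet conclude regression, because label loss is a real risk that could produce the whole decline. We should run the comparison with a permanent lineage mark, using clone-restricted GAL4 to drive a second recombinase, distinct from FLP, that switches on a ubiquitous, GAL4-independent nuclear reporter. If those marked cells also halve, we can call the late tumors regressing.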